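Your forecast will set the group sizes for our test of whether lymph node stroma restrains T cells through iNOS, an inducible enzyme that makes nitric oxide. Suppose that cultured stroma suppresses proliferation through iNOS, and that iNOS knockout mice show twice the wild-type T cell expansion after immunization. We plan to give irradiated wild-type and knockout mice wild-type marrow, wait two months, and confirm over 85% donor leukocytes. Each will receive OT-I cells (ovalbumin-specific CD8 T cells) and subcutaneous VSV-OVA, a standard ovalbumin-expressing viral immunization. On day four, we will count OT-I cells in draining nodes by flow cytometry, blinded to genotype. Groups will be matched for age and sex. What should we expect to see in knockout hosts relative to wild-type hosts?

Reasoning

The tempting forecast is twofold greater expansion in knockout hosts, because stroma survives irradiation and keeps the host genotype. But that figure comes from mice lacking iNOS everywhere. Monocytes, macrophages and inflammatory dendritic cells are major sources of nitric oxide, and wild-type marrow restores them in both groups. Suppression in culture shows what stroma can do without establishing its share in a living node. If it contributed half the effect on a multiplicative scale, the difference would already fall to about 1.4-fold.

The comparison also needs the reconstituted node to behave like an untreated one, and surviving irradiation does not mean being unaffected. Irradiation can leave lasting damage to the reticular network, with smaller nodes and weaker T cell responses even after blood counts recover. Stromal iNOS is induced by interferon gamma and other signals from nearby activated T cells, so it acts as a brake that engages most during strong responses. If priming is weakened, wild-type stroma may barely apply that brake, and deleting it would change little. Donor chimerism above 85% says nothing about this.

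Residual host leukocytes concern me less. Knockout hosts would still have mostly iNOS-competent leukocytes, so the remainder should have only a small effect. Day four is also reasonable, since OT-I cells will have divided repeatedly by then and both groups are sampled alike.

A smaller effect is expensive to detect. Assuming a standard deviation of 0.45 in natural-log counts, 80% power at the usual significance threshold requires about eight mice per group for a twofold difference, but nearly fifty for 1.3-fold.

Those numbers assume that the count measures division equally well in both hosts. Does it? An immunized node swells by trapping circulating lymphocytes, OT-I precursors among them, so a node that traps poorly would look like one in which cells divide poorly.

Nothing in the plan predicts that irradiation would affect this differently in the two genotypes. Experimental results, however, suggest that irradiated knockout hosts can lose node swelling, while unirradiated knockouts keep it. Their specific T cell counts can then fall well below wild type. Support for this is limited, and the suggested vascular explanation is untested.

I would therefore be prepared for fewer OT-I cells in knockout hosts, though I cannot be sure of the reversal. Leave group sizes open until a small pilot has measured how much each chimera's nodes swell over its own unimmunized controls, with unirradiated mice of both genotypes as the reference. Read OT-I counts as expansion only if that swelling is comparable.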